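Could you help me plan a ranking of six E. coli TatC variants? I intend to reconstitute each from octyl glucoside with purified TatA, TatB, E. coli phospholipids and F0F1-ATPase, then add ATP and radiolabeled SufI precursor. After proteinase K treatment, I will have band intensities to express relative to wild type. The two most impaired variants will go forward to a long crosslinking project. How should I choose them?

Obtain purified MPIase before making any vesicles. Without this glycolipid, even your wild-type proteoliposomes will be essentially inactive, and you would be ranking background.

Mix each preparation 4:1 with liposomes carrying enough MPIase and diacylglycerol to give 5% of each relative to final phospholipid. Use one liposome batch throughout. Freeze, thaw and sonicate three times, then extrude through 0.4 µm pores. Expect wild-type transport at about the low level of inverted membrane vesicles.

Incubate with SufI, 1 mM ATP, 1 mM MgSO4 and an ATP-regenerating system for 45 minutes at 37°C. Digest with 0.5 mg/mL proteinase K for 20 minutes at 25°C. Include twin-lysine, protonophore, no-TatABC and diacylglycerol-only controls, and a digestion with detergent.

Sum the protected precursor and mature bands, since transported SufI can retain its signal peptide. Divide by input, subtract the no-TatABC value, and normalize to supplemented wild type. Send forward the two variants that rank consistently lowest across independent MPIase-supplemented preparations.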